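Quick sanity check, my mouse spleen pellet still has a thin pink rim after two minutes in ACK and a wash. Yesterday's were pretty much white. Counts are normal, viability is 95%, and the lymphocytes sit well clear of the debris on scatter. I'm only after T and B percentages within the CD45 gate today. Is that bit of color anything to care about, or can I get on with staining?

You can get on with staining. A thin pink rim is just a few surviving red cells, and that much variation between days is normal, usually reflecting how bloody the spleen was, the ACK temperature or how well the pellet was dispersed. Mature red cells are CD45-negative, so they won't enter your T and B percentages. With normal counts, 95% viability and clean scatter, a second lysis would only risk losing lymphocytes.

Carry on as usual:

1. Take about a million cells per tube, Fc block for ten minutes, and stain for 20 to 30 minutes in the cold and dark.
2. Gate singlets, live cells and then CD45-positive cells before splitting T and B cells. Keep that CD45 gate as the denominator for every sample.
3. Set the stopping count on live CD45-positive events, say 30,000 to 50,000, so that leftover red cells don't eat into your numbers.

Another minute of ACK is only worthwhile when a pellet is red throughout and red cells are swamping acquisition. For whiter pellets next time, flick the pellet fully loose before adding room-temperature ACK.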